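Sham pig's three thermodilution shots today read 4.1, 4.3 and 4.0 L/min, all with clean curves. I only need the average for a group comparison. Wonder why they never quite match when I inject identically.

The average is 4.1 L/min, and I can use it as it stands. All three shots are within about 4% of the mean, comfortably inside the usual 10% limit, and with clean curves there's no reason to drop one or take a fourth.

They never quite match because identical injections don't meet identical conditions. Right heart output really does change through each breath, especially on a ventilator, and each shot samples only a few seconds of it. Pulmonary artery temperature also drifts slightly, and the injectate picks up a little more or less heat from the syringe and catheter each time.

I'll keep the three raw readings, enter their mean as this pig's single value, and use the same injectate volume, temperature and breath timing in both groups.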